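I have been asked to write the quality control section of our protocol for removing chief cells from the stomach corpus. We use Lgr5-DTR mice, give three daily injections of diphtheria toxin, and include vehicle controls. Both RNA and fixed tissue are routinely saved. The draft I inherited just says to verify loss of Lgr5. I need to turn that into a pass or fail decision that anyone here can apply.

If I simply attach a number to that sentence, we may fail the very animals in which ablation worked. Lgr5 responds to Wnt signaling, and losing chief cells boosts Rspo3 in the stroma. The remaining gland and isthmus seem to answer by making more Lgr5. Could I just allow a smaller drop? No, because there may be none at all. An in situ probe would pick up the same induced message.

So I will define passing by disappearance of basal cells stained for gastric intrinsic factor (GIF). We should collect about 24 hours after dosing ends, since markers start returning by day three.

I want matched regions, vertical glands, and GSII and Ki67 costains, with GIF/GSII double positives logged separately. Each mouse gets a score of 1 − (its GIF+ cells per gland ÷ the vehicle mean). I will pencil in 80–90%, pending a pilot, and require intact controls plus histological cell loss.

The evidence is slim and other groups' experiences differ, so our pilot should also test whether Lgr5 tracks those scores.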